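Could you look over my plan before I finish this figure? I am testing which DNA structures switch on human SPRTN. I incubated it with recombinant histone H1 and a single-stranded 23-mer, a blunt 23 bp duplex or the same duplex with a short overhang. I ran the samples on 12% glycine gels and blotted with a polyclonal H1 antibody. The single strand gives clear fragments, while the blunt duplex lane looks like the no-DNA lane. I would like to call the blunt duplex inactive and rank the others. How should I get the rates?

Hold off on calling it inactive. Short blunt duplexes do activate SPRTN, but mainly to clip about 2 kDa from H1's C-terminus. The remainder keeps roughly 90% of its mass and most of its epitopes, so it can pass for intact H1 on your blot. Your single-stranded control only shows that you can detect deeper cuts. Rebuild the assay so that you can see the tiny released peptide.

1. Make H1 with a single cysteine at its extreme C-terminus and attach Cy5. Even a short clip will now take fluorescence out of the full-length band. An internal or N-terminal dye would stay on the large remainder.
2. Remove free dye thoroughly, because it can obscure the peptide.
3. Combine 2 µM SPRTN, 1 µM H1 and 2.7 µM oligonucleotide in 150 mM NaCl at pH 7.4 and 30°C. Sample at time zero and over two hours.
4. Include no-DNA and no-enzyme reactions. Use catalytically inactive SPRTN to check for contaminating proteases, and purify the duplexes to remove leftover single strands.
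5. Run Tris-Tricine gels, stopping with the front still on the gel. Scan whole lanes for fluorescence before staining.
6. Call a DNA activating if any product, however small, accumulates above the controls. Confirm that products rise as full-length signal falls.
7. Divide full-length fluorescence by its time-zero value and fit F(t) = P + (1 − P)exp(−kt), where P is the plateau and k is the rate constant. Rank the DNAs by initial rate, k(1 − P).
8. Report fragment sizes and SPRTN autocleavage separately from those rates.

Expect the overhang to give the fastest cleavage. Keep your conclusions to the lengths, topology and salt you test in vitro, since circular duplex DNA does not activate at this salt concentration. Your rates also will not apply to polyubiquitinated substrates, which are cut on the order of a hundred times faster.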